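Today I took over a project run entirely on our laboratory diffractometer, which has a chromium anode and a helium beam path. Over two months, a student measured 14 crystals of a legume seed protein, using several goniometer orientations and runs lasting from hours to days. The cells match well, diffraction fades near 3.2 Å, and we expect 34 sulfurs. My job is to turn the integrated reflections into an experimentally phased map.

Even with chromium radiation, I am chasing differences on the order of a percent, and absorption varies with each crystal and orientation. If I scale conventionally and simply pool the runs, the remaining errors could conceal the sulfur signal. More weeks on the generator would not necessarily cure that.

So I will export consistently indexed, unmerged intensities and put all 14 crystals through phenix.scale_and_merge, holding Friedel mates apart. I want its local scaling and its weighting for anomalous differences applied before I judge any crystal, since most may show no anomalous correlation alone. To retain the brief runs, I will divide the smallest observation count by the largest and set minimum_datafile_fraction below that.

The evidence for this is narrow and may not transfer to our instrument. I will therefore compare it with our usual merge by half-set anomalous correlation, SHELXD solutions and density-modified maps. Only if the Phenix signal is also weak will I schedule long, low-dose runs on good crystals, working toward several hundred observations per reflection rather than several dozen.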